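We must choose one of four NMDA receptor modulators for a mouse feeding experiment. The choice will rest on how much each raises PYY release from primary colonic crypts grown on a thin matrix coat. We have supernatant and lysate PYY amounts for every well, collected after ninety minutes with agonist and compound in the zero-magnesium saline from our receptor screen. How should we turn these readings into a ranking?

The ranking depends on what reaches each tube. Suppose a well holds an amount T of hormone and secretes a fraction f. The spun supernatant contains fT. If a fraction r of the crypts stays attached until lysis, the lysate contains r(1 − f)T. Therefore:

Apparent percentage secretion = 100f / [f + r(1 − f)].

This equals true secretion only when r = 1. With f = 0.05 and r = 0.5, it gives about 9.5%, enough to put an inactive compound first.

Your saline puts r in doubt. Established crypts can detach rapidly without Mg²⁺, even with calcium present, and a cell line's tolerance does not predict theirs. Look for reduced total PYY, and confirm retention before choosing a compound.

The warning rests on limited observation, with no known safe threshold. Take spare wells through the whole procedure at 1.2, 0.6, 0.3 and 0.1 mM Mg²⁺, estimating r from matched field counts. Also measure LDH leakage, basal release and the forskolin/IBMX response. Then repeat the screen, washing at 1.2 mM and stimulating at the lowest level that behaves like it. Rank the compounds from that run.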